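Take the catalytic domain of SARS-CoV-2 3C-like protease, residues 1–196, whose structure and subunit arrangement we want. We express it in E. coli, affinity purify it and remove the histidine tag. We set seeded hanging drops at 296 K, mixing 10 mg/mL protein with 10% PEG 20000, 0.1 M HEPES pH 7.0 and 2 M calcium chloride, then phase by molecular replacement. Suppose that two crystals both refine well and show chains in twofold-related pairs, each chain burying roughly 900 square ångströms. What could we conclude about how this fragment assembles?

My first thought is that a twofold pair looks familiar, because the full-length protease is a dimer. But this fragment lacks domain III, roughly residues 200–306, which supplies important dimer contacts and helps position the N-terminal finger against the partner chain. Removing it should weaken association greatly.

Could crystallization be supplying the missing stability? At about 21 kDa, 10 mg/mL is roughly 0.5 mM, and the concentration inside a crystal is tens of millimolar. PEG adds crowding, and molar calcium chloride changes electrostatics and can bridge carboxylates. Even a pair with a millimolar dissociation constant could populate that lattice while being almost entirely monomeric at a few micromolar. That effect is easily large enough to change my interpretation.

Does 900 square ångströms per chain settle it? I don't think so, since both weak biological interfaces and large packing contacts reach that size. Two crystals from the same seeded condition probably repeat the same packing, and good refinement tells me only that I have modelled that packing correctly.

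I would conclude that the fragment can form this twofold contact in the crystal, but I expect it to be mainly monomeric in dilute solution without ligand. To establish its assembly, I would run SEC-MALS or analytical ultracentrifugation across concentrations in ordinary buffer, with full-length protease as a control, looking for about 21 versus 43 kDa. I would also superpose the pair on the native dimer and, if association appears in solution, test whether an interface mutation abolishes it.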